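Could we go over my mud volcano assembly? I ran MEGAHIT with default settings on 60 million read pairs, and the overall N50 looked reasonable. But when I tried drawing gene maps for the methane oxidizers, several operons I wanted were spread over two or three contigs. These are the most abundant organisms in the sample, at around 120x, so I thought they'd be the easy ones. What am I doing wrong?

You're probably doing nothing wrong. Abundant methane oxidizers often occur as several close strains, and the assembler breaks contigs where they diverge. Repeats such as transposases or duplicated operons are the next suspect, and overall N50 reveals neither.

Map the reads to the whole assembly and inspect a few breaks in IGV. Dense variants, with depth dividing between alternative contigs, suggest strains. A jump to twice the depth or more, with mates on several contigs, suggests a repeat.

For strains, subsample the read pairs to 20% and 40% with seqtk, using the same seed for both files. That gives roughly 25x and 50x, thinning out the rarer strains. Assemble each with metaSPAdes and compare your operons. If the strains are equally abundant, this helps less, so also try metaSPAdes on the pairs mapping to your bins and the operon fragments. Keep the original assembly for the rarer organisms.

For repeats or stubborn breaks, look for connections in Bandage and confirm them by PCR, or use long reads if there are many. You can still draw the maps now, provided you mark the contig boundaries. In ANME-1, a lone mcrA of about 1.4 kb between integrases may be a second, truncated copy, so before drawing it with mcrBG, run blastx on the DNA after mcrG to look for an unannotated piece of the operon copy.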